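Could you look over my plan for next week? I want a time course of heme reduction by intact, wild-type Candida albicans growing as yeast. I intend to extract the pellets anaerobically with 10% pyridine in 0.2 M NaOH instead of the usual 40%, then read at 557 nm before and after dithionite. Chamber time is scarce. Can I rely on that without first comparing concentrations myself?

Yes. Your cells and measurement are the very ones for which this is known to work: 10% extracts read fairly steadily, whereas 40% extracts gain ferrous signal and overstate reduction.

Make your reagents that day without ferricyanide, and deoxygenate them for 1–2 hours. Leave each pellet in the 10% solution for 1–2 minutes, centrifuge, and adjust the separated supernatant to 20% pyridine. Seal the cuvette in the chamber and take your readings within 15 minutes, then add dithionite and reread. Spend your chamber booking on the time course itself.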